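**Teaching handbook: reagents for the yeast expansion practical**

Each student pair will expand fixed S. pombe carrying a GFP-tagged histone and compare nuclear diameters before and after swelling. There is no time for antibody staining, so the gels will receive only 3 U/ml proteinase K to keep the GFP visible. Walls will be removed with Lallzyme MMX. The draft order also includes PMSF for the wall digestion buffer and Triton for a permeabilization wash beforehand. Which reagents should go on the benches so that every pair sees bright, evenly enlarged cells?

1. **Strike PMSF from the order.** At this proteinase K dose, adding it to Lallzyme replaces uniform fivefold expansion with unexpanded, partly expanded and misshapen cells. Lallzyme's weak protease probably completes the protein digestion.

2. **Skip the early Triton wash.** Cells expand normally without it, and it costs one mScarlet-I fusion about a third of its signal.

3. **Try Lallzyme at both 10 and 100 mg/ml.** The dose must be established for our lot. Allow two hours at 30°C.

4. **Assay proteinase K by tyrosine release from casein.** Even new stock can be a third weaker than labelled. Gels need a measured 3 U/ml, with 0.2% Triton, for 30 minutes at 37°C.

5. **Once digestion works, add 0.05% fresh glutathione at gelation.** It brings a small, variable gain in brightness. More softens gels, and 0.4% stops them setting.

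6. **Rehearse on one fixed batch.** Check expansion and retention of our GFP fusion at 3 U/ml and a higher dose, repeating whenever an enzyme or lot changes. Give the class the brightest condition that expands evenly.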